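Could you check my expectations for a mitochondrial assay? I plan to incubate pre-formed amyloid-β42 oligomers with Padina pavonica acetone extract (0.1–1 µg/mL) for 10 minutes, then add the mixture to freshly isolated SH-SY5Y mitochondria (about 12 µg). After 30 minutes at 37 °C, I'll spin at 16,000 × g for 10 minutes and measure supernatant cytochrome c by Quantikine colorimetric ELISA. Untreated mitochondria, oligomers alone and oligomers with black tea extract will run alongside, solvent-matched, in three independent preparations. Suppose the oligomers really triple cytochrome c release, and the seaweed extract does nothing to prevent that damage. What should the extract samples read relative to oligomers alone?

The ELISA reports cytochrome c that leaves the mitochondria, stays in the supernatant and remains recognisable to the antibodies. An extract with no protective effect could change the reading only by releasing additional cytochrome c or by altering its recovery or detection.

The most plausible way to mimic protection is through polyphenols. Brown algae contain phlorotannins, which can bind proteins and might carry released cytochrome c into the pellet or mask its epitopes. To imitate even a halving of the oligomer effect, they would have to hide a third of the supernatant cytochrome c. Assuming a reaction of roughly 100 µL, however, the top dose supplies only 0.1 µg of total extract against about 12 µg of mitochondria. Only part of that extract is tannin, and the much more abundant mitochondrial proteins compete for it, followed by the proteins in the assay diluent. A loss of that size is unlikely.

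Colour and redox activity are a second consideration, since algal pigments and antioxidants could disturb a peroxidase readout. In this sandwich ELISA, though, the already dilute extract is washed away before substrate is added, leaving little opportunity to absorb light or suppress colour development.

In the opposite direction, fatty acids and other lipids extracted by acetone could damage the outer membrane. Even if the extract were entirely fatty acid, 1 µg/mL would be only roughly 3–4 µM, and the real free concentration will be considerably lower. Substantial extra release is therefore unlikely, and the solvent itself is matched.

The Padina samples should read about the same as oligomers alone, at roughly 100% of that signal or three times the untreated level, with no meaningful trend from 0.1 to 1 µg/mL. The black tea samples would read lower only to the extent that tea is protective under these conditions.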